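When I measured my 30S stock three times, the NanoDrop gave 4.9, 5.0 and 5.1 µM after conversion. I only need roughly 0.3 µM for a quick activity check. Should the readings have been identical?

No, that scatter is normal. Your readings are within 2% of their mean, which is good agreement for a NanoDrop, given small differences in mixing and how each drop sits on the pedestal.

Call the stock 5.0 µM and use 0.6 µL per 10 µL of reaction, or 1.5 µL per 25 µL, to get 0.3 µM. Pipetting such small volumes will probably add more error than the measurement did, so put the subunits in a master mix if you are running several reactions. Keep the stock on ice and go ahead with the check.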